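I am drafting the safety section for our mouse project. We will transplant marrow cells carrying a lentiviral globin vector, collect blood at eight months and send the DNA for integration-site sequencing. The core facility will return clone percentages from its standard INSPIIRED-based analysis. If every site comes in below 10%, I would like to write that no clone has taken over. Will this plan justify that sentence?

Writing that straight from the table could clear a mouse whose biggest clone had been filtered away. In transduced HL60 cells, an adapted INSPIIRED pipeline's 95% BLAT identity cutoff can almost erase an occasional dominant site. Corrected shear lengths can also undercount clones at 50–75%. For mouse blood, I must treat both as risks to check.

I will ask the core to refilter its alignments at 95%, 80% and no cutoff, then inspect anything that leaps upward. A flat result excludes only the cutoff, so I also want a comparison with BWA-based IS-Seq and between counting methods. As a control, I will dilute a single-copy mouse clone into polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%.

If a site goes missing, I will move to the full IS-Seq package, with its own libraries. I will size large clones by unique molecular identifiers, or otherwise reads, remembering that in HL60 these can still fall about ten points short. My sentence goes in only if the leading sites stay small across these comparisons.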